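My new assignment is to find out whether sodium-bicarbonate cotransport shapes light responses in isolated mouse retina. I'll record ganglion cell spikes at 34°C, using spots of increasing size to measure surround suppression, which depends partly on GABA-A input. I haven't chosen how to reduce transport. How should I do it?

Whatever I choose must spare everything else feeding this readout, or its side effects will be counted as transport. Autophagy researchers meet this when a blocker changes their reporter counts even in mutants unable to recycle anything by that route. If my tool weakened synaptic inhibition, suppression could shrink and I'd overrate the transporter.

The obvious drug, S0859, can abolish postsynaptic GABA-A responses within minutes at 50 µM in hippocampal cultures, sparing glutamatergic currents. I can only suspect the same in retina. I'll use knockdown, verifying slower pH recovery and preserved GABA-A conductance. If I add S0859, I'll first test responses to 30 µM isoguvacine in tetrodotoxin at my dose and exposure, and count its effect only if conductance holds and the knockdown agrees.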